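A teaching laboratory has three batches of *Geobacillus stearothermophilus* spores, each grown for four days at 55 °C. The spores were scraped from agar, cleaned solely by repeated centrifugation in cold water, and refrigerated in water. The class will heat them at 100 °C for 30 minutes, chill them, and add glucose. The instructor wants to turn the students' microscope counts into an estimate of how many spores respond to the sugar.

A spore contributes to the sugar response only if it is ready to germinate when glucose arrives. The count therefore reflects its preparation as well as the sugar.

In this genus, water washing leaves spores unresponsive, and either ethanol or heat activates them. Heating after an ethanol cleanup, however, nearly abolishes the response. These batches have met only water, so heating is their single activation, and the class should proceed as planned.

After cooling on ice, incubate portions at 55 °C with and without 100 mM glucose. Score 100–150 spores by phase contrast at zero and four hours.

Germination turns a bright spore grey and then dark. If k of n spores are grey or dark, the germinated fraction is p = k/n. Treating spores as independent gives k a variance of np(1−p), so the standard error of p is √[p(1−p)/n].

Some spores may darken without sugar, so subtract the rise in the sugar-free tube from the rise in glucose. Calculate this for each batch, and report values under about 5% as below quantification.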